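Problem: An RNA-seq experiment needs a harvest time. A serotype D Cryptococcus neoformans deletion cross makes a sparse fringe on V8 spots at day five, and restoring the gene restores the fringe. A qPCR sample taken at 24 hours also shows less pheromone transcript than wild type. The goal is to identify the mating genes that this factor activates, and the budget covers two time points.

Most people would sequence at 24 and 48 hours and call the reduced transcripts activated targets. That could invert the list. A cross lacking a repressor can filament by about 8 hours, pass its pheromone peak early, and then show both low transcript and a poor fringe. Complementation cannot distinguish this from loss of an activator.

Settle the direction before sequencing.

1. Spread equal, count-matched partner mixtures over thin V8 films on slides, diluted so that cells are separate but wild type still filaments. Keep them humid at 26°C under the same lighting.
2. Count interior filaments per microcolony near 8, 18 and 44 hours. Earlier and more numerous mutant filaments indicate repression, while later and fewer support activation.
3. Measure pheromone transcript every 3 hours from mixing through 12 hours, and again at 24.
4. Spend the sequencing budget on the rise and the peak.

This reversal may not apply to your gene, since evidence is limited and laboratories report mixed results. Check for an opposite phenotype on overexpression before ordering libraries.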